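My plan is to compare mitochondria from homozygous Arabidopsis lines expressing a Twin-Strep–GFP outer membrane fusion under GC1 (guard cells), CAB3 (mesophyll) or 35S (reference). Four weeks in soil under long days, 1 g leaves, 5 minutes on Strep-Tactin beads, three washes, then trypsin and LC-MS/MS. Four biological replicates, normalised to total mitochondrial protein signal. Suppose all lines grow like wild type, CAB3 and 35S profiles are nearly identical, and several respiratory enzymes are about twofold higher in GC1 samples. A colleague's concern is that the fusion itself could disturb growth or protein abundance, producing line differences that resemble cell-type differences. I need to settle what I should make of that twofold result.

All three lines carry the same fusion, so any general effect of the tag is shared. To create a twofold difference, it would have to act much more strongly under one promoter or in one cell type. That is conceivable, since heavy expression of an outer membrane protein can cluster mitochondria or stress cells, but nothing here points to it.

All lines grow like wild type, including 35S, which expresses the fusion strongly through most of the plant. That removes altered growth as an explanation. CAB3 and 35S both sample mainly mesophyll mitochondria, and they give nearly identical profiles despite different promoters and insertion sites, which argues against appreciable line effects. Neither observation tests guard cells directly, but the remaining explanation would require a tag on the mitochondrial surface to double several internal respiratory enzymes in guard cells alone. There is no good reason to expect that. By contrast, guard cells have modest photosynthetic capacity and rely heavily on respiration to power ion transport, so the result fits their physiology.

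Guard cells supply only a small share of leaf mitochondria, but normalising to mitochondrial signal accounts for the lower yield, and any mesophyll mitochondria surviving three washes would shrink the difference. The normalisation does define what is being measured, namely each enzyme's share of mitochondrial protein. Part of that larger share may reflect less investment in photorespiratory proteins, which is itself a cell-type difference.

Provided the four replicates agree and the differences survive correction for multiple testing, I will read the result as real: these respiratory enzymes make up about twice as much of the mitochondrial proteome in guard cells as in mesophyll. The concern about the fusion does not warrant changing the design or that conclusion.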